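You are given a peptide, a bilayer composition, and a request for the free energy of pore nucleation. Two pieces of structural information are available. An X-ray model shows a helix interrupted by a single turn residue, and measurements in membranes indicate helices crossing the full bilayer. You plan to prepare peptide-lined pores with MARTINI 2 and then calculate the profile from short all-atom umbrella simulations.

**Which secondary structure belongs in the coarse-grained model?** Use a continuous helix, including the turn residue, because the membrane measurements better represent the pore.

**Why would a convergence test miss a poor choice?** One flexible residue can admit U-shaped peptides that remain folded throughout all-atom sampling. The free energy can therefore hold steady while elevated by tens of kJ/mol.

**How can you check your choice?** Count U-shaped and spanning peptides before and after backmapping, and run a hinged comparison if feasible. Results elsewhere are mixed, so this default may not suit your system.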